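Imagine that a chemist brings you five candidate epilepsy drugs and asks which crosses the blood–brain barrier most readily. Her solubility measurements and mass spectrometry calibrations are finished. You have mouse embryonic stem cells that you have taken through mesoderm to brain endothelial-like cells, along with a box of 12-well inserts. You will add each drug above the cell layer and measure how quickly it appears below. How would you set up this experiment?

A hasty result would overstate permeability and blur the drugs' differences. Measure at 48 hours, as with many human models, and you are largely measuring gaps between cells. These mouse cells take about a week to seal. So start with collagen IV/fibronectin, since laminin-511 costs you about half the resistance. Feed every day, with retinoic acid present throughout. Add the drugs once resistance flattens, somewhere in days 5–10, typically at 350–400 Ω·cm². And remember that experience here is limited to one cell line, so plot your own curve before you trust the calendar.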